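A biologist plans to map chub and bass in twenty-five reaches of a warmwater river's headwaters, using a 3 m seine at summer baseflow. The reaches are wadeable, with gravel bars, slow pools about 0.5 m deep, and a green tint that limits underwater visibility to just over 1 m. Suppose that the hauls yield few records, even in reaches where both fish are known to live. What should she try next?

Her method records an animal only after overtaking and enclosing it. With such methods, poor returns probably owe much to the quarry's ability to flee, and more effort simply repeats the same contest. Here the chub and bass may be leaving the net's path while staying within sight, so her map would understate both distributions. Hauling in deeper water is unlikely to help, since seine detection doesn't improve with depth.

She should try snorkeling, despite the tint. Low clarity penalises both methods, and at about 1 m the snorkeler is still favoured. For these fish, detections are often two to three times as frequent, and they rise with depth to about 0.4 m.

After confirming more than 1 m of horizontal visibility, she should work upstream through 100 to 200 m at about 2 m per minute, in good daylight, at least twice per reach. For illustration, two independent visits miss 49% of occupied reaches if detection per visit is 0.3, but only 9% if it is 0.7. She should estimate her own rates from the repeat surveys, and add visits for either species that remains easy to miss.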